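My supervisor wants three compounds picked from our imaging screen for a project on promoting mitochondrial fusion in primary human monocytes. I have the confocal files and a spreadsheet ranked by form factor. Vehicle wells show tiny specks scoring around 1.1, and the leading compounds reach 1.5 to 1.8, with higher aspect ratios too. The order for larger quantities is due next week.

Vehicle wells at 1.1 are almost at the floor of the scale. Since form factor is perimeter²/(4π × area), anything that makes those specks less round will climb my ranking. Two equal daughters still touching would ideally score 2, beating every hit. They would raise aspect ratio too, so that column cannot reassure me. I could end up buying compounds that fragment mitochondria.

First I will look through the hits for dumbbells, clumps and smooth tubes, remembering that optical blur can conceal a constriction. The deciding measurement has to be size. I will request transmission electron microscopy of vehicle and shortlisted treatments at the screen's exposure time, using several donors. For each condition, I will measure the greatest span of about 100–150 profiles and compare both distributions and donor means.

Compounds giving longer profiles and continuous tubules stay on the list. Those giving smaller profiles come off. Showing that the survivors actually speed up fusion will take live imaging. I will ask to delay the order and relabel the spreadsheet column "reduced circularity."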